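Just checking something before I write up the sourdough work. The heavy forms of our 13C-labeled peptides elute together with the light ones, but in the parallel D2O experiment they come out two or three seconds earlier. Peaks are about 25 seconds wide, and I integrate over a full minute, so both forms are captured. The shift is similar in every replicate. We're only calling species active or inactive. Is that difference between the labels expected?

Yes, that's expected. Deuterated peptides usually elute slightly earlier on reversed-phase columns because C-D bonds make them a little less hydrophobic than their light counterparts. Substituting 13C has almost no effect on retention, so those forms coelute. A reproducible shift of two or three seconds is entirely ordinary.

Your one-minute window captures both forms of a 25-second peak, so the active or inactive calls are unaffected and there is nothing to correct or rerun.

A few details are useful for the write-up:

- Report the shift and integration window together, so readers can see that the separation doesn't bias the result.
- If you show an example spectrum, sum it across the whole peak, since single scans favor the heavy form on the leading edge and the light form on the tail.
- Describe D2O incorporation as general biosynthetic activity and 13C incorporation as assimilation of carbon from your substrate, directly or through cross-feeding. A species can reasonably be positive for the first and negative for the second.

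For the methods, you could write: "Deuterated peptides eluted approximately 2 to 3 s before their unlabeled counterparts, consistent with the known chromatographic isotope effect, whereas 13C-labeled peptides showed no shift. Signals were integrated over a 60 s window encompassing both forms."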